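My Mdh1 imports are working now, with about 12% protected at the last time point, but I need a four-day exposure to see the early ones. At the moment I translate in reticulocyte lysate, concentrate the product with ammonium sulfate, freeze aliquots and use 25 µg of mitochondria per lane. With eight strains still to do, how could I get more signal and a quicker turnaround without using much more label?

I'd first try dropping the ammonium sulfate step and using fresh lysate, since precipitation and freezing can cost both material and import competence. Compare fresh and frozen on wild-type mitochondria, using equal fractions of the original translation, with lysate at up to 10 to 15% of the import volume. If they match, keep the convenient aliquots.

In the same pilot, try 50 µg of mitochondria per lane in the same reaction volume, which should capture more precursor if mitochondria are limiting. Load the whole pellet. Your 12% is respectable, so expect only modest gains from import itself. Check that your methionine is recent and the amino acid mix lacks cold methionine, and titrate the template for better incorporation.

Detection may offer more. Dry thin gels completely and expose them directly to a freshly erased phosphor screen, without plastic wrap, which absorbs much of the 35S signal. Scan at 100 to 200 µm. If you only have film, use a fluorographic enhancer and expose at minus 80 °C.

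For the eight strains, use three time points within the linear range, perhaps 4, 8 and 12 minutes, plus a control without membrane potential. Run four strains and a wild type per day from one translation, and expose all the gels together, so even a long exposure only costs you one wait.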